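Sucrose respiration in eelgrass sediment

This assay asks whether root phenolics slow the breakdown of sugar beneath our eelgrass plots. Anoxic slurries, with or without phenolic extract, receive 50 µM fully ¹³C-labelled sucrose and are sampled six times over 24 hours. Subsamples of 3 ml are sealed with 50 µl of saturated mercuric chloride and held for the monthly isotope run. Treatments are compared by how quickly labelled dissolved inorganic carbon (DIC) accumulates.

A quick comparison of slopes could miss real inhibition, because cells may survive the mercury and respire leftover sucrose during storage.

1. At every sampling, including zero, immediately freeze another 2 ml, unpoisoned, at −20 °C to preserve the sucrose concentration.
2. Measure its labelled sucrose, S, by gas chromatography–mass spectrometry to establish consumption independently.
3. Calculate each vial's excess label, E = [DIC] × (sample ¹³C atom fraction − natural fraction).
4. Exclude and report vials where E exceeds 12 × (initial S − remaining S) beyond combined measurement error, since each sucrose supplies only twelve carbons.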